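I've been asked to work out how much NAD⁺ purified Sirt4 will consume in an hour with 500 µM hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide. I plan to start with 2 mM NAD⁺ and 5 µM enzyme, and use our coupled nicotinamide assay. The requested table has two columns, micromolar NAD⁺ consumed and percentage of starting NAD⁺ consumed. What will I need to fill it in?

This pairing makes me pause, because Sirt4 with HMG-CPS1 releases two to three times as much nicotinamide as the deacylated product measured by mass spectrometry. If I were reporting peptide conversion, I would need LC-MS with standards and an acetyl control.

Both of my columns concern NAD⁺, though. Each nicotinamide released means one NAD⁺ cleaved, whatever happens to the peptide. If the gap comes from extra hydrolysis, that is real consumption and belongs in my total. If it comes from MS undercounting product, my measurement is unaffected.

So I need nicotinamide standards and a no-enzyme blank to subtract spontaneous breakdown and any nicotinamide already in the stock. The corrected concentration is the NAD⁺ consumed by Sirt4. Dividing by 2,000 µM and multiplying by 100 gives the percentage, so a reading of 80 µM would mean 4%.

I'll run the coupled assay as it stands and enter the results as NAD⁺ consumption.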